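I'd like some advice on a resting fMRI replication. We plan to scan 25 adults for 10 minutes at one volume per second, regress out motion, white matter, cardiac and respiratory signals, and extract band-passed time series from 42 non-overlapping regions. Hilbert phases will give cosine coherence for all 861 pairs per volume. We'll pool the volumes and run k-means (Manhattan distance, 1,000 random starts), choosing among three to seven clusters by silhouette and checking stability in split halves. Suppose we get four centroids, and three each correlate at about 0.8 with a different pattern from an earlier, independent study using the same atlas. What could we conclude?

Let's ask what we would see if the regions were not coordinated at all. Filtering makes phases drift smoothly, cosine coherence imposes mathematical structure, and k-means always returns clusters. So we would still get centroids. But independent signals give the algorithm no reason to group the same anatomical regions in two separate datasets. Our 861 pairs are not independent observations, yet three distinct matches at 0.8 are far beyond what that freedom, or choosing among a few centroids, would plausibly produce. The regions do not overlap, so shared voxels cannot supply the agreement either.

The readout also responds to breathing, pulse and motion, which both studies share. We have regressed these out, though imperfectly. Residuals could contribute to a globally coherent pattern, but would have to be strong and spatially varied to explain three different matches, which is unlikely.

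Finally, we should distinguish recurring patterns from discrete states. Signals with fixed correlations can produce fluctuating phase patterns that cluster reproducibly. That still reflects real coordination, so it limits the interpretation without undoing the replication. To claim switching beyond it, we would need surrogates that preserve the cross-spectra.

We can conclude that three of the earlier study's BOLD coordination patterns replicate in an independent sample using this atlas and method, assuming they hold in the split halves. The fourth centroid has no demonstrated counterpart. The matches alone do not establish that the brain has exactly four states, or what the patterns mean for cognition.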